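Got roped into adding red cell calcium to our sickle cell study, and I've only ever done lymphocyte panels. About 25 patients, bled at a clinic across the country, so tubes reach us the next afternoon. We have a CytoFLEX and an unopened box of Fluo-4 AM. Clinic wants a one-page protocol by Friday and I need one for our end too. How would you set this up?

I'd ship chilled whole blood in CPDA (citrate-phosphate-dextrose-adenine) and stain on arrival, with a healthy control in every box, because transit alone can raise red cell calcium. Cold slows deterioration, CPDA feeds the cells if cooling fails, and your buffer restores the calcium that citrate binds. This may not hold in every lab, and sickle cells may suffer more, so first compare a few local donors, ideally including patients, on your CytoFLEX, fresh and after 24 to 30 hours chilled or at room temperature.

For the clinic:

1. Fill one CPDA tube to the mark from both patient and control, Monday to Wednesday, at a consistent time. Don't substitute plain citrate. Gel-free heparin or EDTA is a fallback only if kept cold.
2. Invert eight times, refrigerate promptly and don't spin.
3. Record draw time, genotype, treatment, recent crises and transfusions within three months.
4. Ship overnight at 2 to 8 °C with a logger, keeping tubes away from frozen packs.

For your lab:

1. Record hemolysis and sample age, flagging anything over 30 hours.
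2. Wash 50 µL blood three times (500 g, 5 minutes) in HEPES Tyrode's with 1.8 mM calcium and 10 mM glucose, removing the buffy coat.
3. Dissolve 50 µg Fluo-4 AM in 46 µL anhydrous DMSO for 1 mM, and freeze single-use aliquots.
4. Load at 0.2% hematocrit with 5 µM dye for an hour at 37 °C in the dark. Wash and rest for 15 minutes in the same buffer. Restoring calcium can cause a brief overshoot, so confirm in the pilot that the signal has settled.
5. Include unstained cells and a positive control given 2 µM ionomycin for five minutes. Run that last, since it carries over.
6. Dilute to about 2 million cells/mL and collect 50,000 singlets in FITC (525/40) at low flow, with fixed gains checked against beads.
7. Report background-subtracted median fluorescence and percentage of bright cells, using a predefined gate.

Skip your usual lysis, fixation and FACS buffer. Adding CD71-APC helps separate young reticulocytes, which are plentiful in sickle blood and can skew comparisons. Expect dim resting signals, since hemoglobin absorbs much of the light.

If storage distorts the patient-control difference, find a cytometer near the clinic for same-day measurements.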